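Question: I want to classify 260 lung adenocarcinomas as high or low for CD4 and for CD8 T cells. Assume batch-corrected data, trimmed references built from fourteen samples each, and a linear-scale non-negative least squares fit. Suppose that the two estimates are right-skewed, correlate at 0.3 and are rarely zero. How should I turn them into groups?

Best answer: With two similar profiles explaining the same expression, I would first ask whether one is gaining at the other's expense. Rivals for a limited resource often do, as when an overexpressed fly receptor weakens its relative's signal, probably by tying up a partner that both require.

In least squares, genes that are extreme in tumors can tip shared signal toward one subset despite reference trimming. The warning is a correlation of -0.3 or below, which calls for removing each tumor's top signature gene and refitting. Your correlation is positive, so the estimates rise together and the standard fit is the one to use.

Keep your gene list, and split each subset at its own median across the cohort. Use those separate cutoffs because coefficients are comparable across tumors of one type, but not between cell types.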